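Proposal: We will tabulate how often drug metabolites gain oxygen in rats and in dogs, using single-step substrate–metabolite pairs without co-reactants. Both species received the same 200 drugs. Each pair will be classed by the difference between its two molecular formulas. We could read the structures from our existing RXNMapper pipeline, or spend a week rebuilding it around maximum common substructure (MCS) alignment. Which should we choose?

Review: A species comparison can be confounded by different compound sets, but yours are identical. I paused instead over products with parts that no listed input supplies, since matching software may fill those places with parts already present. This probably explains why RXNMapper labels metabolic sites less exactly than either MCS or LocalMapper: an old carbonyl oxygen can be mapped onto a new hydroxyl, inventing bond changes.

That may well happen in your files. To affect a result, though, the result must depend on which atom corresponds to which. Yours depends only on how many atoms there are, and a hydroxylated metabolite has one extra oxygen however its atoms are numbered. Both routes will therefore give the same table. Keep the existing pipeline, subtract each substrate's formula from its metabolite's, and count the oxygen gains by species.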